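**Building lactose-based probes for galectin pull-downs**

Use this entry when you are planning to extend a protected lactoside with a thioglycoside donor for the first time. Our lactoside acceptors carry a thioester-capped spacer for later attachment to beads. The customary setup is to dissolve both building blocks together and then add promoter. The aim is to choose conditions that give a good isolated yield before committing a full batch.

1. Treat a few milligrams of acceptor alone with promoter, quench, and inspect by TLC and mass spectrometry. Premixing can fail with a thioester-bearing acceptor, and lactosides are untested.
2. If it survives, compare small premixed and preactivated couplings, since survival alone does not identify the better order.
3. If it reacts, or testing is impractical, try preactivation first. Give the donor AgOTf (three equivalents), then p-toluenesulfenyl chloride (one equivalent), at −78 °C.
4. Add the acceptor only after TLC shows no donor, so that activation finishes without it, then warm to −20 °C.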